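How much still gets through a pathway that has been blocked? In cultured cells, the inhibitor LDN-193189 shuts down the SMAD1/5 signal triggered by one growth factor, BMP. The same dose only weakens that signal when the trigger is TGF-β, possibly because the inhibited receptor still hands its substrate to an active neighbour.

Bacterial engineers face something similar. T7 promoters keep expressing under saturating repressor, possibly because polymerase slips in after DNA replication. The stronger the promoter and the more plentiful the polymerase, the larger the leak, so models with a single background overstate repression.

The mechanisms differ, but each block leaves a remainder whose importance depends on the setting.

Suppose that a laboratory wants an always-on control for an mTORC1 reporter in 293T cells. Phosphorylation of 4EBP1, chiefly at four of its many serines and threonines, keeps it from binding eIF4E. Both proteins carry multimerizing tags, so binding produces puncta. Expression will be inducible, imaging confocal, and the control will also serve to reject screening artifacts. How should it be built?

Any such control must block regulation completely. Changing the four main sites to alanine is tempting, but like the inhibitor it may leave another route open, and clustering, like abundant polymerase, may enlarge what remains. The control would then understate the maximum and condemn real inhibitors.

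That mutant, T37A/T46A/S65A/T70A, can in fact gain puncta when mTORC1 is inhibited, probably through unmapped sites. Unlike the promoter leak, this isn't eased away by turning down expression, as it appears at low levels too.

Change every serine and threonine in 4EBP1 to alanine. Replacing its RAIP docking motif with alanines also gives constitutive puncta, on thinner evidence. Since findings vary between laboratories, test the candidates beside wild type with vehicle and Torin1. Start at 50 nM for 12 hours, adjust until wild type responds, and accept only a control that scores equally high either way.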